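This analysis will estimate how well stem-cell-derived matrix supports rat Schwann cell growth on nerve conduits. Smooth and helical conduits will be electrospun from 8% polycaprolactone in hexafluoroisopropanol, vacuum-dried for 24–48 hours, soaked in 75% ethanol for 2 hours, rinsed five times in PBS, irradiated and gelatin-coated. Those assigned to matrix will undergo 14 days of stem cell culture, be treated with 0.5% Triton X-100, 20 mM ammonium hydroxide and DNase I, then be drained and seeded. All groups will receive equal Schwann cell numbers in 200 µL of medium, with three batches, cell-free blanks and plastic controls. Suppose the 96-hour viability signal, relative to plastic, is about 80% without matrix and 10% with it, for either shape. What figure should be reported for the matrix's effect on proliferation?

At face value, matrix reduces growth eightfold. However, only the matrix conduits meet Triton, and they are drained and seeded without rinsing. The earlier drying and washes deal with the spinning solvent but precede the detergent. If porous walls retain roughly 10–20 µL, the medium could reach 0.025–0.05% Triton, above the roughly 0.01–0.02% that lyses cells. A separate DNase soak would reduce this without reliably clearing it. Detergent killing is therefore the likelier explanation for both shapes, and no figure for the matrix's effect on proliferation should be reported. We will repeat with thorough washing after decellularisation, identically treated matrix-free conduits and an early viability reading.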